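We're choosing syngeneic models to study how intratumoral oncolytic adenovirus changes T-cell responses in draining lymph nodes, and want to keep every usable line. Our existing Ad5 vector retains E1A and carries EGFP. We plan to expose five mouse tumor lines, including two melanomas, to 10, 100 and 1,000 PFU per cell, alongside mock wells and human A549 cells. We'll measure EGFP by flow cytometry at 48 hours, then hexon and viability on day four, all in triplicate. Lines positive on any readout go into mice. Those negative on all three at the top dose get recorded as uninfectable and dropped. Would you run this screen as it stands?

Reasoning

The usual expectation is that a line showing no EGFP, no hexon and no killing at 1,000 PFU per cell has not taken up the virus, perhaps because it lacks the receptor CAR. The dose range is generous, A549 will expose a bad stock, and mock wells account for autofluorescence.

Could an infected line nevertheless fail all three tests? Mouse cells often admit human Ad5 and express early genes while supporting late protein synthesis poorly. Hexon is a late product, and killing within four days depends considerably on a productive cycle, so both can be negative for the same reason. That leaves EGFP as the only evidence of entry, and its promoter is not specified. If it is coupled to late transcription, it shares the same block. An independent promoter such as CMV would make a miss less likely, although weak activity from unamplified genomes could still leave cells dim. A549 cannot reveal this problem because it supports the whole cycle.

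The distinction matters here because an abortively infected tumor cell that makes E1A can still supply viral antigen and innate signals that change T-cell responses in the draining node. Such a line could be usable, yet the rule would discard it. This is a credible risk, particularly with a late reporter, though it cannot be predicted for either melanoma individually.

The screen should therefore run with one addition. Measure E1A by intracellular staining at about 24 to 48 hours, against the mock and A549 controls, and let a positive result qualify a line for mice. Drop only lines that also lack E1A, recording them as showing no detectable infection under these conditions.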